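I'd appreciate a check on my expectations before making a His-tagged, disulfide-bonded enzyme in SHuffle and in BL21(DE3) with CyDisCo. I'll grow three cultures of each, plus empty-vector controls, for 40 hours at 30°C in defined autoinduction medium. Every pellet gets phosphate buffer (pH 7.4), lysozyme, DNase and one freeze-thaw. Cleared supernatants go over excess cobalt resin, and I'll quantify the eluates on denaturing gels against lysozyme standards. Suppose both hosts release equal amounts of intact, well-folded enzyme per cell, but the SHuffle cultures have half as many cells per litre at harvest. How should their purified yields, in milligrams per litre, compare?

Yield per litre is the enzyme released per cell, multiplied by cells per litre and by the fraction recovered. You have fixed the first two, so what remains is whether recovery or measurement could favour one host.

The cobalt resin could recover less from one lysate, because host proteins compete for sites and chelators carried over from the medium can strip metal. To erase the gap, though, CyDisCo recovery would have to be only half that of SHuffle. With the same tag on the same folded protein, the same medium and buffer, and excess resin, that is unlikely. The more dilute SHuffle enzyme may suffer slightly greater proportional losses, but these should be minor unless expression is very low.

Your enzyme may also stain differently from lysozyme. That would shift both absolute yields by the same factor and leave their ratio intact, provided the bands lie within the linear range of the stain.

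Expect SHuffle to give about half as many milligrams per litre as BL21(DE3) with CyDisCo. The difference would reflect the number of cells harvested, and the yields per cell should be about equal.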